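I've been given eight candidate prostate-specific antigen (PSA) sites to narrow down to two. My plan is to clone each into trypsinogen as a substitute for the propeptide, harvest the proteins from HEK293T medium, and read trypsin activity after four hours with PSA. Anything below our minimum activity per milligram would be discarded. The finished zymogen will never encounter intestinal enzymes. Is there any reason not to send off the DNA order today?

Yes, the order needs changing. Every construct on it lacks the acidic propeptide, and that alone can push a good site below a fixed cutoff. For the one PSA site where the effect is known, replacement leaves about a quarter of the activity. Other sites may differ, so I can't just multiply my readings by four.

I'll leave the full propeptide after the signal peptide and insert each candidate between it and trypsin's first isoleucine. Enterokinase will still be able to switch these on, which doesn't matter for our use.

The screen will use C-terminally His-tagged protein, 10 μg/mL PSA and four hours at 37°C, with each Vmax compared against its untreated partner. Before discarding a candidate, I want its two versions, tagged alike, compared for secretion by blot and for cleavage and activity across 24 hours at equal loading, with and without PSA. Failure in both calls for a free-peptide check of the site and our PSA stock.

I'll order all eight with the propeptide retained and keep the original designs as their comparators.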